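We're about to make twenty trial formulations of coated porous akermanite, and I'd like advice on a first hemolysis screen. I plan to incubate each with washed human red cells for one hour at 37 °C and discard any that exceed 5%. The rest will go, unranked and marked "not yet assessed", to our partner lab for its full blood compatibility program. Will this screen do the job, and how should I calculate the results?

Yes, run the one-hour screen as planned. A short incubation misleads when a low value is used to call akermanite non-hemolytic or to treat coatings as equivalent, since lysis can develop by 24 hours. Your screen only throws formulations out, and everything else goes forward unassessed. Cells that have lysed within an hour will not recover, so a clear failure stands.

Use triplicate tubes with about 90 mg of scaffold, covered by the same volume and concentration of red cells in sterile isotonic buffer. Alongside them, incubate an untreated negative control, a water-lysed positive control and scaffold blanks without cells.

When the hour is up, spin down the cells and centrifuge the supernatant once more to remove particles. Subtract absorbance at 700 nm from that at 541 nm, then take off the corresponding blank. Calculate percent hemolysis as 100 × (sample − negative)/(positive − negative).

Record the formulations above 5% as hemolytic at one hour and discard them. Send the remainder to your partner lab with the label you proposed.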